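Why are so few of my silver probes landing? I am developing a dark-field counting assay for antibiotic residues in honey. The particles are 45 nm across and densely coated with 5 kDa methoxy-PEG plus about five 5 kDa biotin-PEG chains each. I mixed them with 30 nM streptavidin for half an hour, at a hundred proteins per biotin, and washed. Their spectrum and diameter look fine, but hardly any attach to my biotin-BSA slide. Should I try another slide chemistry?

The standard reasoning is that tight binding plus surplus streptavidin guarantees full loading, but it ignores how slowly protein reaches biotin buried among equally long PEG chains. The rate constant may be only 10²–10³ M⁻¹s⁻¹. Putting your concentration and time into 1 − exp(−kCt) gives roughly 0.5–5% of sites filled, which leaves most probes with nothing to stick with.

Change the particle coating first. Keep the 5 kDa tether and switch the methoxy-PEG to 3 kDa so that the biotin stands clear. If you cannot recoat, start near 2 µM streptavidin for at least an hour, feeding particles slowly into the stirred protein.

Then judge loading by capture, because empty and active probes can have indistinguishable sizes. Titrate protein in tenfold steps until the recoated probes plateau. Compare washed batches at equal particle concentration, using initial rates corrected for a blocked slide and well below the transport limit. A batch with a tenth of the plateau rate averages at most half a protein per particle, making about 60% or more empty.

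Those rate constants rest on limited evidence from gold, so let your own titration decide for silver.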